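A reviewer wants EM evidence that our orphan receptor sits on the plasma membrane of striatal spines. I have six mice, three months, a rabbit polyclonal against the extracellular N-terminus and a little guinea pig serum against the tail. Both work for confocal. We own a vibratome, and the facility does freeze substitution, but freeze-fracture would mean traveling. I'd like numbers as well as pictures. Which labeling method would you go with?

I'd use pre-embedding silver-enhanced immunogold with the guinea pig serum, since tail labeling falls inside the spine, making ownership clear.

1. Pilot both antibodies on two mice, using 4% formaldehyde with 0.05% glutaraldehyde and freeze-thawed 50 µm sections. Start at confocal concentrations, in 200 µl to save serum.
2. Apply 1.4 nm gold Fab' at 1:100, enhance, and osmicate lightly (0.5%, 20 minutes).
3. In three or four mice, sample 100 spines each near the section surface. Report particles per micrometer of membrane and the percentage within 30 nm of it.

Use the rabbit antibody for corroboration, plus knockout tissue if obtainable. Post-embedding after freeze substitution is better if you expect receptor within the synapse itself. Travel for freeze-fracture only if both methods fail.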